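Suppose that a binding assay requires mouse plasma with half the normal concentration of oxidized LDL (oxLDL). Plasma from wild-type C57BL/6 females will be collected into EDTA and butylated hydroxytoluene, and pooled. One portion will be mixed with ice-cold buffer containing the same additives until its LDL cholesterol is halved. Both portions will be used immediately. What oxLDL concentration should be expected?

Variation among donors is no concern, since both portions come from one pool. The less obvious question is whether a total can stand in for its modified fraction. This fails when modification per particle changes as the total falls. In living mice given the secretion blocker 4-aminopyrazolopyrimidine, for example, LDL can halve while oxidation of the remainder nearly doubles, for unknown reasons. Cholesterol then suggests a depletion of oxLDL that has not occurred.

Such an offset requires some opportunity for particles to be oxidized, replaced or selectively removed. Here there is practically none. The plasma has left the animal, is cold and chemically protected, and is used at once. Dilution lowers oxidized and native particles equally.

Expect 0.5 × 1, or half the original oxLDL per mL. Mix one volume of plasma with one of buffer, confirm the dilution by cholesterol, and run the binding assay.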